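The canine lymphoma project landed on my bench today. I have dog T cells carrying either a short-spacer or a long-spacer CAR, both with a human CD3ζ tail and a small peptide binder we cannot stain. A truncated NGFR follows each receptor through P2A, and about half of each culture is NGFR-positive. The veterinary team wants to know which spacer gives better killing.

Equal NGFR counts are tempting, but they only establish transduction. Either receptor could be nearly absent, and I would wrongly blame its spacer for poor killing.

First I will run a western for the human CD3ζ tail, with untransduced dog cells alongside to identify the extra CAR band. I will divide that band's signal by the loading control and then by the NGFR-positive fraction. If the values are similar, I can normalize on NGFR. If one band barely shows, I will sequence that plasmid and try it without NGFR before ranking anything.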